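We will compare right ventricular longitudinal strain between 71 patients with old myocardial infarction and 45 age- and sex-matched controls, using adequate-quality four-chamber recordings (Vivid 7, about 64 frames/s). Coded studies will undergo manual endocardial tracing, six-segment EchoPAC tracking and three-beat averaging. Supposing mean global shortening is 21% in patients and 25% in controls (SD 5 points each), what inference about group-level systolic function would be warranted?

I start with the size of the difference relative to its uncertainty. The standard error is 5 times the square root of (1/71 + 1/45), or about 0.95 points. A 4-point deficit therefore has a 95% confidence interval of roughly 2 to 6 points, with p below 0.001 and a standardised difference of 0.8.

Could hand tracing have produced or hidden that? The right ventricular wall is thin and trabeculated, and I would expect repeat readings to differ by roughly 2 points. But random reading error is already inside the 5-point standard deviations, and it averages down to about 0.4 points on the group difference. To create the result, readers would have to trace patients differently enough to shift their mean by several points. With coded studies, adequate images and the same tracking procedure, I find that unlikely, even if an infarct is sometimes visible. About 64 frames/s is also suitable for peak systolic strain.

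I then consider what the six segments represent. Three are septal, and the septum is shared with the left ventricle and may contain scar. For it to explain the entire deficit, septal shortening would need to average about 8 points lower across all patients, with a normal free wall. A partial contribution is likely, so I would show septal and free-wall values separately before locating the impairment. The global measure would still be reduced either way.

I would conclude that patients with old infarction have, on average, modestly reduced right ventricular global longitudinal systolic function compared with matched controls, by about 4 percentage points, or 16% in relative terms. The distributions overlap substantially, so this does not make every patient abnormal, and because strain depends on loading, it does not by itself establish right ventricular infarction or reduced intrinsic contractility.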